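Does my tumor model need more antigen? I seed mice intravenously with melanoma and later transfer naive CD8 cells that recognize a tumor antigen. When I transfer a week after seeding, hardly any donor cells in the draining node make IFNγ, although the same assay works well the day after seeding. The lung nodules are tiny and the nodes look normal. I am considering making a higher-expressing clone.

Find out whether the cells see antigen before changing the clone. IFNγ alone cannot tell you. Tiny established nodules can activate naive cells perfectly well and still yield few effectors. Your next-day result is probably the odd one out, boosted by cells dying after injection.

Repeat both timings with unchallenged controls. Stain donor cells for CD69 24 hours after transfer. Take parallel mice at five days for dye dilution and intracellular IFNγ after a five-hour peptide restimulation. If CD69 stays at control levels, antigen may indeed be limiting. If it rises normally and the cells divide, suspect incomplete differentiation, once you have excluded a switch to IL-4, IL-5, IL-9, IL-10 or IL-17.

Also test nodes at transfer and harvest by qPCR for a tumor transcript, since appearance misses small deposits, and add a stable line that never invades. The same defect there means that neither spread nor continued growth is needed.

Findings differ across labs and antigens, so let these controls decide whether this applies to your system.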